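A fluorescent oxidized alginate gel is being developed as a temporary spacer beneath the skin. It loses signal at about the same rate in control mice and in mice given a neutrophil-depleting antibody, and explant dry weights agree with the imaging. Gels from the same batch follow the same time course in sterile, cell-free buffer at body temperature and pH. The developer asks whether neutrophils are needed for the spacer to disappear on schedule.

The gel disappears just as quickly in buffer containing no cells. That fact determines how the depletion result should be read.

Write the approximate loss rate as k = h + c, where h is spontaneous hydrolysis and c is the cellular contribution. When a material depends on phagocyte oxidants, c is large and may stay large after depletion, because a few surviving neutrophils could supply enough oxidant. Matching curves would then settle nothing, and one would need oxidase-deficient hosts and ablation followed by recovery.

Here the buffer measures h directly, and the control mice measure h + c. Since those rates agree, c is approximately zero within the precision of the measurements. There is no appreciable cellular contribution for surviving neutrophils to maintain. Depletion should therefore change nothing, as observed.

Proceed with the ordinary comparison. Normalize each curve to its early baseline, find the time to half signal, and report the group difference with its confidence interval. Conclude that hydrolysis accounts for the spacer's disappearance and that neutrophils are not required. No further animal experiments are needed for this question.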